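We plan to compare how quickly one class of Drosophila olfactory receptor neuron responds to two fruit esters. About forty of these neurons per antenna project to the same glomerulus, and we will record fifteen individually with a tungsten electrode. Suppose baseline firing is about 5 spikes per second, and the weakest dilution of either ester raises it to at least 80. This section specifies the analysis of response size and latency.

Even the weakest stimulus drives firing far above baseline. Near threshold, electrodes can miss responses that calcium imaging of the converging axon terminals detects, so a claim of silence would need that imaging or a postsynaptic readout. Every response here is plainly visible, and electrodes are the right measure of rate and timing. We will subtract baseline from the rate in a predefined window, measure latency from odor arrival to half the peak increase, and report within-cell differences between esters with confidence intervals. The study will use electrode recordings alone.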